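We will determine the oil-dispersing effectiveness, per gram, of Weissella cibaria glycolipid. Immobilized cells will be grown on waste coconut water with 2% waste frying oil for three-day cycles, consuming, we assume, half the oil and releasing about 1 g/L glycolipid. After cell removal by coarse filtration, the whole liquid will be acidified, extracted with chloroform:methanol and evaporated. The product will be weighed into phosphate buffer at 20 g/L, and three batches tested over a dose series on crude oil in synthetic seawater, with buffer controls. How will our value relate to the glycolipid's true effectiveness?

Our value will probably understate the glycolipid's effectiveness per gram by roughly tenfold, because most of the weighed product will be frying oil. Consuming half of a 2% addition leaves about 10 g/L oil beside 1 g/L glycolipid. Coarse filtration will pass much of that oil, chloroform:methanol will extract it, and evaporation will leave it behind. Our 20 g/L stock could therefore contain only about 2 g/L glycolipid. The oil may also tie up surfactant, so a simple correction is unreliable, and neither replicate batches nor buffer controls will expose the error. We should remove neutral lipids with a hexane wash or silica column and measure glycolipid content before dosing.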